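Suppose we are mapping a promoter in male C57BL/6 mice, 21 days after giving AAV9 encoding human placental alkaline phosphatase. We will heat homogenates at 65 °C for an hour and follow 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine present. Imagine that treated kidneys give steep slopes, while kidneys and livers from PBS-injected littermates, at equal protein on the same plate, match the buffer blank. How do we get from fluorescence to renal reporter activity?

Fluorescence rises whenever substrate is cleaved, regardless of what cleaves it. Within the linear range, a well's slope is therefore

S = B + E + kR,

where B is the buffer blank slope, E is tissue activity unrelated to the reporter, R is the amount of reporter, and k is the slope per unit of placental phosphatase standard.

The ordinary calculation assumes that E is negligible. That assumption can fail for male C57BL/6 kidney, which can read high without vector even after heating and with L-homoarginine. When it does, a high reading counts as reporter only if it exceeds vehicle kidney and has support from staining or mRNA.

Mice given PBS have R = 0, so their kidneys measure B + E directly. Here those kidneys match the blank. Thus B + E ≈ B, making E ≈ 0 in this setup, and

R = (S − B)/k.

Subtract the blank, convert with the standards and divide by the protein loaded. Report the result as renal reporter activity, just as for any other organ.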